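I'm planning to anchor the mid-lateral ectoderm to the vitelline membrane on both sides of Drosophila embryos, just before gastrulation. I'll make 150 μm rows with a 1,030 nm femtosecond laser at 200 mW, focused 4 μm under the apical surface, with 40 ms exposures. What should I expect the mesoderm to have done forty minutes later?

Your endpoint depends on a tether surviving the event you're studying. If it fails midway, you measure a different arrangement from the one you built. Some antibodies similarly leave biosensors faster upon binding their target, so binding reads low, though their trigger isn't traction.

Here the furrow pulls on your rows. Expect early resistance, then release, and probably delayed invagination, which could wrongly suggest that lateral movement is unnecessary.

Focal depth decides this: 2–5 μm below the surface gives temporary restraint. For lasting anchors, focus at the epithelium–membrane interface, adjusting as the embryo curves. Check each side by kymograph throughout. With both rows intact, ventral cells should constrict but fail to internalize.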